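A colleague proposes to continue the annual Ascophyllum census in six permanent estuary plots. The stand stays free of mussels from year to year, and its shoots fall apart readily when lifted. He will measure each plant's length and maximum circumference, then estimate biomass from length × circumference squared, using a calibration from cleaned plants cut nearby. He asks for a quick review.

This predictor becomes questionable where mussels settle, since field experience suggests that they add to maximum girth and make heavily fouled shoots liable to break during separation. Your stand stays free of them and separates easily, so neither concern applies. Moving the tape down to the base would only weaken the calibration, roughly doubling the scatter on the log scale. Your cleaned calibration plants are also a good match for those in the plots. Go ahead with length and maximum circumference as proposed.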